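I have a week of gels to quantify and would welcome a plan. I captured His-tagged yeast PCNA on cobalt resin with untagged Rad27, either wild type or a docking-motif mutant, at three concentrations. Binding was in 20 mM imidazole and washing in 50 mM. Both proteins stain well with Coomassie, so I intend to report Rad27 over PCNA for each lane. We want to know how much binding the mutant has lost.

Hold off on that ratio until you have examined PCNA recovery. Under these washes, a binding partner can improve retention of the tagged protein. If wild type retained twice as much PCNA as the mutant, the ratio would double the mutant's apparent relative binding. Nobody knows how common this is, so check your pair.

1. Fix the PCNA input, resin volume, washes and fraction loaded. Include PCNA alone, and each Rad27 alone at every concentration.
2. Convert bands to pmol against each protein's own standards on the same gel.
3. Calculate bound Rad27 as recovery with PCNA minus recovery without it.
4. Divide bound mutant by bound wild type at each concentration.
5. Graph recovered PCNA alongside, including PCNA alone.

If independent repeats show only random scatter around the PCNA-alone value, dividing bound Rad27 by recovered PCNA is reasonable. If recovery follows dose or variant, report step 4 and let replication deal with handling differences. That value also reflects retention, so do not call it an affinity, and confirm the defect by capturing biotinylated Rad27 instead.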